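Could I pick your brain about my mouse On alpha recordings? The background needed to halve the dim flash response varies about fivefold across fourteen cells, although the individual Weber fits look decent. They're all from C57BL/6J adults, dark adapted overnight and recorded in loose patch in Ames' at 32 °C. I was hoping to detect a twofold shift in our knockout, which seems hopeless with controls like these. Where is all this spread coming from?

My best bet is variation in sensitivity between preparations, but your experiment is far from hopeless. A fivefold range across fourteen cells implies a standard deviation of about 0.2 log units if the values are roughly lognormal. A twofold shift is 0.3 log units, so about nine independent observations per genotype would give 80% power.

To locate the spread, plot the log of the halving background by retina, then against absolute dark sensitivity. Clustering by retina, with less sensitive cells needing brighter backgrounds, points to stray light or damage during dissection. Such cells can still give good Weber fits. Dissect entirely under infrared, check for light leaks, and standardize storage time and flow. A trend with hours since dissection suggests rundown.

Next I'd suspect the dark reference. On alphas are so sensitive that a nominally dim flash can compress the spike response, underestimating dark sensitivity and pushing the halving background upward. Check that halving the flash halves the response, and adjust flash strength to keep responses small on every background. Repeat a reference measurement afterwards, since drift also shifts the fit. Dark gain depends on light history in primate On parasol cells. That may not hold in mouse, but before trusting repeated darkness, check that it tracks repeats on a dim background where responses are linear. Bootstrapping your existing trials will show how much spread is simply measurement noise.

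If cells differ reliably within a retina, look at location and identity. Sustained On alphas vary in size along the nasotemporal axis, so a fixed spot covers different fractions of their receptive fields. Keep to one marked region, center the stimulus carefully, and fill a few cells to confirm their type. A jump between recording dates would instead send me to the light calibration.

For the knockout, I'd plan on nine or ten mice per genotype with two or three cells each, using interleaved littermates and recording blind. Analyze log values with mouse as the unit. Base exclusions on stability, such as reference sensitivity recovering to within 25%, because an absolute sensitivity cutoff could discard the very phenotype you're looking for.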